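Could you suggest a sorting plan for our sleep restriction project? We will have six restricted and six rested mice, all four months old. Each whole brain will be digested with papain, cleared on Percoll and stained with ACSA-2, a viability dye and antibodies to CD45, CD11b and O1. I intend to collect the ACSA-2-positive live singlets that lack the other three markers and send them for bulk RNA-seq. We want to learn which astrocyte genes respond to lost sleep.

Split your positive gate into ACSA-2-high and ACSA-2-intermediate, and collect only the high cells, using identical criteria for both groups. Including the intermediate events raises neuronal and endothelial markers despite all your other gates, although by how much isn't established. Poor survival of adult neurons won't protect you, because sequencing reads any RNA that reaches the tube. In every library, compare Aldh1l1 and Slc1a2 with neuronal Tubb3 and Snap25 and endothelial Pecam1 and Tie1. Expect the narrower gate to lower both unwanted signals without erasing them. Sort high-only, and confirm that both are low before testing for sleep effects.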